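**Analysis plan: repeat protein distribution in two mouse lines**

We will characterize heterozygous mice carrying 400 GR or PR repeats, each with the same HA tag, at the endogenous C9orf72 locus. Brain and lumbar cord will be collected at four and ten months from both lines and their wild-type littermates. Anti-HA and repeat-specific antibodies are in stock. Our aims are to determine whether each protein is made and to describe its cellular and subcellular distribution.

**Primary endpoint.** Expression will be decided by immunoassay of denatured lysate, supported by transcript measurement. We expect polyGR to stain, but polyPR sections may resemble wild type with both antibodies despite containing the protein. Nuclear staining of short, overexpressed polyPR does not predict this model. Part of every sample will therefore be frozen unfixed.

**Transcripts.** Quantitative RT-PCR will use one primer spanning a shared upstream exon junction and one within the tag, so that neither the repeat nor the wild-type allele is amplified. ΔCt will be target Ct minus housekeeping Ct. Subtracting the polyGR line's mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt). Equal transcripts will not be taken to mean equal protein.

**Protein.** Tissue will be homogenized in RIPA containing 2% SDS, sonicated and centrifuged at 13,000g for 20 minutes at room temperature. Supernatants will undergo electrochemiluminescence sandwich assays for each repeat. Wild type will set background, and the other line will test specificity. Uncalibrated GR and PR signals will not be compared.

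**Staining pilot.** We will test anti-HA with polyGR tissue as its positive control, and anti-PR with tissue containing known polyPR aggregates if obtainable. The pilot is needed because evidence for staining failure is narrow and its cause is unknown. No remedy is established, so optimization will be limited.

**Decision rules.**

1. Localization will be quantified only where staining exceeds wild-type background.
2. Positive lysate with negative sections will be reported as "expressed, localization unknown," with the images shown beside the RNA and protein data. Two negative stains will not count as independent evidence of absence, because both depend on sufficient accessible epitope after fixation.
3. Negative lysate will prompt checks of assay sensitivity and repeat integrity.
4. The cell types that stain for polyGR will not be assumed to contain polyPR.
5. Motor testing and motor neuron counts will proceed regardless of staining, since neurons can be lost without visible polyPR.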